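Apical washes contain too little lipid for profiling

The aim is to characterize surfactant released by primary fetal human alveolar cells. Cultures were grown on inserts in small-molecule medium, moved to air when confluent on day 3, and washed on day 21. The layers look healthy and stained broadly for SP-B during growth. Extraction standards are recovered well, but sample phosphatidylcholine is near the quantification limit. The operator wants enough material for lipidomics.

Likely cause: The cultures may contain too few type II cells. These accumulate after confluence and do so more readily under medium, so a day 3 lift limits their numbers. Broad SP-B staining cannot exclude this, because nearly all the immature cells express it. Pooling washes raises the signal but leaves the cell composition uncorrected.

Remedy: Start again, giving the population time to grow before maturing it.

1. Coat inserts with growth factor-reduced Matrigel and add 50,000–60,000 cells/cm².
2. Use medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide for the entire run, renewing it every two to three days. Standard supplier medium can leave the cells spindle-shaped within a week.
3. Make the essential change, which is to hold the cultures submerged through day 14, however early they close.
4. Sample submerged inserts from each new lot on days 3, 7, 14, and 21. Compute the type II percentage as 100 × HTII-280+ cells / total nuclei. Also count cells per area, since losing other cells inflates the percentage. Identify type I cells with HTI-56.
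5. Empty the upper chamber when the percentage levels off, usually at about one cell in ten near day 14. Waiting a third week risks a decline.
6. Collect washes after 7–14 days in air. The shortest workable schedule is seven days submerged and seven lifted.

Verification: Compare cell counts, junction images, and phosphatidylcholine with those of equally old inserts lifted early or kept submerged. Assay washes and homogenates separately. More lipid inside cells does not establish more secretion, so confirm the wash yield before committing samples to lipidomics.

Limits: This schedule is only lightly validated, and the gain must be measured locally. It may not suit other media or adult, rodent, or stem cell-derived cultures.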